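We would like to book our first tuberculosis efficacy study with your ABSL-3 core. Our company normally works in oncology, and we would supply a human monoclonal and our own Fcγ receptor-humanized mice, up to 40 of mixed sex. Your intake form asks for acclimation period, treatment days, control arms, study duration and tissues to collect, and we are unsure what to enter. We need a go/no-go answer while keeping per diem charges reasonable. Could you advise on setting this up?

We suggest a single three-week study after low-dose aerosol infection, with lung bacterial counts (CFU) as the deciding endpoint. Assuming the antibody is meant to prevent or limit infection, you could enter the following:

- For acclimation, request seven days in ABSL-3. Complete any import quarantine in ordinary housing, where per diems are lower.
- For treatment, enter the day before infection and days 6 and 13. Without a dose of your own, 20 mg/kg intraperitoneally is a reasonable start.
- For arms, allocate 14 mice to your antibody, 14 to an isotype control, eight to isoniazid as a positive control and four to day-one lung counts confirming delivery. Balance sexes across arms, ideally at 8 to 12 weeks old.
- For duration, enter 21 days after infection. Avoid cutting to 14 to save per diems, because FcγR-humanized mice can carry fewer lung bacteria than wild-type mice that early, which may leave less room to see protection. Your line may differ, so day 28, with another dose on day 20, is also reasonable. Cultures take another three to four weeks, so expect results eight to nine weeks after entry.
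- For tissues, request lungs and spleen for CFU, one fixed lung lobe and terminal serum. Histology can wait until you have the counts.

Fourteen per main arm gives over 80% power to detect a half-log (about threefold) reduction, assuming an SD of 0.4 log10. We would define a go in advance as a statistically significant reduction of about that size or more. A negative result is a credible no-go provided that infection was on target, control burdens were high enough to show a reduction, isoniazid worked and antibody exposure was maintained.

That last condition is worth checking beforehand in a few uninfected mice, because human IgG can clear quickly in FcγR-humanized strains, and repeat doses can provoke acute reactions or anti-drug antibodies, the latter especially from about four weeks. If your product is intended to treat established TB, tell us before booking. Dosing would then start around week four, usually with and without antibiotics, roughly doubling the housing time.

Please send colony health reports early, as animal and biosafety approvals often determine the start date. Ship males in established cage groups, since separating fighters quickly increases cage charges.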